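Colony counting is meant to reveal how many yeast cells survive a stress. Yet Candida albicans mutants that cannot make the sugar trehalose die in the saline used to dilute them, probably from osmotic shock. A preparatory step thus contributes to the very outcome being measured.

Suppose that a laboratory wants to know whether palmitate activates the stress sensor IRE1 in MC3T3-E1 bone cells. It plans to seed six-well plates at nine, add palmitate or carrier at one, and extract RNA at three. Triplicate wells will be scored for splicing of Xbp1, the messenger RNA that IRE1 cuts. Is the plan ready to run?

Here too, living cells are handled just before being judged, and their reaction to handling can pass for ordinary behaviour. Replating corresponds to dilution, and splicing to death. The controls will read high, probably shrinking palmitate's apparent effect and perhaps hiding it.

The yeast can be rescued with a gentler diluent, but a gentler way of detaching these cells does not help. Passaging alone causes substantial Xbp1 splicing in MC3T3-E1, even with EDTA in place of trypsin, and the response tracks attachment and spreading. It peaks around six hours after plating, exactly at the planned harvest, and is gone by 24. Seed at least 24 hours before adding palmitate, sparsely enough to stay subconfluent, and harvest treated and carrier wells together.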